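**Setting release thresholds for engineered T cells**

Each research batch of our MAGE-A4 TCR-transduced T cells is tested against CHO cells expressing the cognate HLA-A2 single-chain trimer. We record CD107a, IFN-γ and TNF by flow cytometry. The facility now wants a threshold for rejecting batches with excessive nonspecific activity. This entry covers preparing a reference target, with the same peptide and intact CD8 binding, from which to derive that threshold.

1. Make the cognate trimer with V152E, numbered from the mature heavy chain's start. This choice matters most, because leftover recognition would make potent batches look nonspecific. Avoid defaulting to K66A, which can remain stimulatory and can depress expression even of a peptide-linked molecule.
2. Pick a stable clone whose HLA-A2 staining is high and equals wild type. Sparse ligand can conceal residual activity.
3. Incubate it with a trusted batch for roughly three hours. All three markers must be as low as with untransfected targets. V152E has a record with only two specificities, so try other helix changes if it fails.
4. Coexpress a nonstimulatory V152E trimer with a trace of wild-type agonist. An enhanced response indicates that CD8 function survives.
5. Keep the reference line itself free of agonist, because the mutant can amplify responses to it.
6. Only then run several acceptable batches against the reference and set each marker's limit, for example at the mean plus three standard deviations. A limit derived from a stimulatory reference would count specific activity as background.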